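Does everything purified with a protein complex belong to it? Photosystems carry variable amounts of loosely clinging pigment, which can make a mutant's built-in pigments seem altered. Another gentle separation removes that difference. Generally, a signal can come from something's companions.

**Exercise**

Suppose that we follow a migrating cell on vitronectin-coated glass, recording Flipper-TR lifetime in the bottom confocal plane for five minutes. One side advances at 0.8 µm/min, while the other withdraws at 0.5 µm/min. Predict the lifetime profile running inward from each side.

**Solution**

Each profile starts where the target adjoins something the instrument cannot exclude, so the two will be reported as one. Adhered membrane stands for the complex, and free membrane arching upward is probably the clinging pigment. Both edges will read high, inviting the false conclusion that actin tensions both. Here we must subtract, since we cannot repurify.

Glass-adhered membrane reads about 0.25 ns below free membrane. Both sides will show an actin-independent rim of 1–2 µm. Behind it, the withdrawing side drops to a low plateau, while the advancing side declines roughly linearly over about 10 µm. To isolate that protrusive component, subtract, distance by distance, the profile of similarly shaped cells arrested with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632.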